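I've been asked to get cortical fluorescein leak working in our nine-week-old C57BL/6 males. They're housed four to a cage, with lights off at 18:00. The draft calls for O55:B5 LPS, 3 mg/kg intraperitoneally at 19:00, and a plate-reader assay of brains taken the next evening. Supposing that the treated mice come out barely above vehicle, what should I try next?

My reflex would be to give more. But I'd be turning up something that acts on the whole animal to get a response from one tissue, and the animal may reach its limit before that tissue responds reliably. A weak signal doesn't tell me that I have room to spare.

For these mice, going to 5 mg/kg can buy some leak at the price of deaths. I could spend several cohorts shuttling between too little and too much, then abandon a workable model.

So I'll allow that no single injection may do, and go lower and twice. Two evening doses can give reproducible leak with hardly any losses. I couldn't have deduced that, and why it helps hasn't been tested.

After checking the light timer and that no aliquot has been thawed more than twice, I'll give 2 mg/kg at 19:00 on consecutive days, both calculated from the first day's weights. Fluorescein goes in at 19:00 on day three. Since other labs have mixed results, I'll begin with a handful of mice and matched vehicle controls, and require both survival and clear separation.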